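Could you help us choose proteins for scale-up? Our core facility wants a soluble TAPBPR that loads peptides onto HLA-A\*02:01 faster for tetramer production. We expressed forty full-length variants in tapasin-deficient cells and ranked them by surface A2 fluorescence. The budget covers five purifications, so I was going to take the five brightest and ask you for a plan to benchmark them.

Rerank the variants before spending that budget. Your reagent must act on folded A2, whereas full-length TAPBPR can rescue without doing so. The TN6 mutant lacks that binding and still rescues, most likely by helping newly made molecules fold.

1. Put the forty luminal domains on the HLA-G transmembrane anchor, which permits surface expression and makes rescue sensitive to TN6.
2. Include vector, plus wild type and TN6 with each anchor. Score fluorescence as (mutant − vector)/(wild type − vector).
3. Expect high native TN6 rescue, and proceed only if chimeric TN6 is near zero. The evidence covers a single cell line, so verify it in yours.
4. Choose four strong chimeric performers, favoring those that gain more than their native counterparts. Check total and surface TAPBPR before dismissing weak ones.
5. Purify those four ectodomains and wild type. Measure fluorescent peptide loading by polarization, with a moderately stable placeholder that barely exchanges unaided. Fit single exponentials across TAPBPR concentrations, and scale up the protein whose apparent rate rises most steeply with concentration.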